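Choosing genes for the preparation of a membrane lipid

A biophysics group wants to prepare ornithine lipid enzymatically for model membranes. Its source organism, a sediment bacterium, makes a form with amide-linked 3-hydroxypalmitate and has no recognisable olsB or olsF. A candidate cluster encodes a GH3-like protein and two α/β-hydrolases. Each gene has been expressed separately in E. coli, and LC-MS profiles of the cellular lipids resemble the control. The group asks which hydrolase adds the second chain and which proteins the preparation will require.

The likely first enzyme is GH3-like, which means that it should activate free fatty acid with ATP. Such a protein can be functional yet yield nothing detectable in living E. coli, perhaps for lack of free acid. The profiles therefore exclude none of the genes, and neither hydrolase can be judged until its substrate is supplied. Establish the first reaction in lysate.

1. Prepare cell-free extracts of all three strains and an empty-vector strain at about 1.5 mg/mL protein.
2. Set up palmitate and 3-hydroxypalmitate separately. Palmitate is essential to the test, because the hydroxy acid can give a much weaker signal despite its presence in the mature lipid. Dry 10 µL of each 200 mM stock with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes.
3. Add 100 µL of the GH3-like protein's extract and adjust to 200 µL with 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. A reasonable but untested ornithine concentration is 1 mM.
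4. Hold at 30°C for 30–60 minutes. Add 500 µL methanol and 250 µL chloroform, finish the Bligh–Dyer extraction and pool several replicate organic phases.
5. Look for N-palmitoyl ornithine at m/z 369.312 in negative mode and its hydroxy counterpart at 385.307. Products should be absent with empty vector and drop sharply without ATP, magnesium or fatty acid.
6. Once activity is established, repeat the hydroxy acid reaction with each hydrolase extract added in turn. Add empty-vector extract to a parallel reaction, since host enzymes appear to attach some second chain.

Choose the GH3-like protein together with whichever hydrolase makes mature diacylated lipid the main product, and confirm by deletion in the source organism if possible. The conditions come from one enzyme whose preferences were judged qualitatively, so check chain lengths and yield before scaling up.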